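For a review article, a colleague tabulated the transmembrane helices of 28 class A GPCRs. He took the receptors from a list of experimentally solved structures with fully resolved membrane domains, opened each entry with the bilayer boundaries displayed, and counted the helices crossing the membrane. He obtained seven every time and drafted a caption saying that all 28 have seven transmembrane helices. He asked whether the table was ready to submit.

The table is ready. Counts across a single family need special care when they are predicted from sequence, because similar proteins can trigger the same mistake repeatedly, whatever the program's general score. Reports of how badly particular tools fare are mixed, so anyone using them should check them on known members of the family.

These counts, however, were read from experimental structures in which the whole membrane domain is visible. No sequence predictor stands between the evidence and the number, so there is no prediction error to repeat. The agreement among the receptors reflects their shared architecture. Comparing predictors or building a consensus would only add weaker evidence to a question that the structures already settle.

He should finish in the ordinary way, listing the structure identifier and chain beside each receptor and stating that he counted helices spanning the bilayer. That definition properly leaves out the short eighth helix that often lies along the membrane surface, as well as any soluble fusion partner. His caption claims only what he observed in these 28 receptors and can stand as written.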